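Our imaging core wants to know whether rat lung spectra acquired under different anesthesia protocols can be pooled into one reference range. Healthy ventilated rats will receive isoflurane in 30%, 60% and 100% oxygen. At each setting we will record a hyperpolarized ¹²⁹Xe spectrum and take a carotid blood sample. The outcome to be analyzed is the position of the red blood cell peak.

Before pooling, we will regress red cell shift on measured arterial oxygen pressure, comparing linear and logarithmic fits. Equal saturation does not guarantee equal shifts. In pigs, unlike humans, the peak falls with oxygenation and apparently continues past saturation, losing about 2 ppm between 40% and 100% oxygen. Rats reportedly share the direction, but evidence is sparse, so we will estimate their own slope. A changing gap from a stationary membrane peak will count as a real response. If we find one, reference ranges will be stated by oxygen pressure.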